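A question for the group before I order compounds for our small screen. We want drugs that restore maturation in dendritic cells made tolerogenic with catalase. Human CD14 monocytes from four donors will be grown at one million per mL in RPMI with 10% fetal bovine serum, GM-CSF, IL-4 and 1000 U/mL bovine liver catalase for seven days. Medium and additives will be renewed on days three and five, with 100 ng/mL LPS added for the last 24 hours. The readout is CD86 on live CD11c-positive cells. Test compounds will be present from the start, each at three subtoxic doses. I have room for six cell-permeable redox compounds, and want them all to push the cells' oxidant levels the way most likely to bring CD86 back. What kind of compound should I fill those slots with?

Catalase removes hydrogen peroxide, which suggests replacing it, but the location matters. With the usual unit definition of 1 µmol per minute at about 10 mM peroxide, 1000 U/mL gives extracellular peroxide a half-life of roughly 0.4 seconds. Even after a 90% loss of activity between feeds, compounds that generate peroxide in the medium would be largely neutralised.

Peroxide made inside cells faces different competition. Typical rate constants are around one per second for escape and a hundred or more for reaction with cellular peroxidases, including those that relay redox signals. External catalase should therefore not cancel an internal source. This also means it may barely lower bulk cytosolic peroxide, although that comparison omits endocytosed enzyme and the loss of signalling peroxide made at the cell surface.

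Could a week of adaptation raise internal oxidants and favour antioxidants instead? The rate comparison cannot say, because it describes where peroxide goes and leaves its production fixed. That assumption is untested over seven days of differentiation. If internal peroxidases dominate removal, the internal level depends mainly on what the cells make and consume, and either could change.

The direction cannot be calculated from these facts. It has been found experimentally in such cultures that prolonged catalase can raise the intracellular oxidant signal by roughly half, even while peroxide in the medium falls, and that suppressing internal oxidants brings CD86 back up. Compensatory production is the suspected cause, but neither the oxidant nor its source is established.

Fill the slots with compounds that lower intracellular oxidants. Use MitoQ at doses around 20 nM and the flavoprotein and NADPH oxidase inhibitor DPI at subtoxic doses up to 10 µM. MitoTEMPO, GSK2795039, Tempol and N-acetylcysteine are reasonable, more speculative choices for the other four.

The evidence is narrow, so confirm the direction in this system by staining cells grown with and without catalase with CellROX, subtracting each arm's unstained background. Expect the catalase cells to be brighter. Measure peroxide in the same supernatants, so that brighter cells are not mistaken for failed scavenging.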